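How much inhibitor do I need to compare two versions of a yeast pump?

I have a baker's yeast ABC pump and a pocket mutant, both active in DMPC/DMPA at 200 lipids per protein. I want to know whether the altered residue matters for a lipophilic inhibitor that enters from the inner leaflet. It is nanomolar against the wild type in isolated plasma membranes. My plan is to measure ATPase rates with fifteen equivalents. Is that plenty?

It may well leave even the wild type near its control rate, which would tell you nothing about the residue. With inhibitors that take this route, DMPC/DMPA can raise the required dose by something like thirtyfold over native-like lipids, even though the pump runs well. The drug may struggle to enter that bilayer. The evidence is slim, so measure the effect for your own pump.

Put the wild type into both your current lipids and a mixture resembling yeast plasma membrane, including ergosterol, at the same 200:1 ratio. Titrate each from one equivalent to 300 or more, as stopping at 100 could miss the response. Give all tubes an hour at room temperature first, and use a separate solvent control for each mixture.

If only the highest doses work in DMPC/DMPA, favour switching lipids. With R inhibitors and L lipids per protein, the membrane mole fraction can reach R/(R + L), or 60% at your top dose, where aggregation or disruption could explain inhibition.

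Compare mutant and wild type in the mixture that responds at low doses, after checking that both remain active there.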